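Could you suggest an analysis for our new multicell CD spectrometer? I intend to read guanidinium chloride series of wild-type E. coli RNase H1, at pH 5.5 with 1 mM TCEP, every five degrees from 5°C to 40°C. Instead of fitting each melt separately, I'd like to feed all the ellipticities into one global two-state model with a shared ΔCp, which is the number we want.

Each series gives you the folded fraction against denaturant, which the model extrapolates to ΔG in water. A global fit forces those ΔG values onto one Gibbs-Helmholtz curve, so you never see them individually.

That matters under your conditions. Below 15°C, this protein's apparent ΔG levels off where the curve should descend. The effect requires C63 and occurs despite TCEP. Your model can only accommodate it by flattening the curve, which lowers the shared ΔCp.

Start by fitting each series separately and plotting ΔG against temperature, so that the cold behavior is visible. Use the wild type for this, because cysteine-free protein won't show the leveling. Then run your global model on the six series from 15°C to 40°C. That boundary has been used before, though its accuracy hasn't been tested against fitting everything, and six temperatures constrain curvature less than eight.

Finally, repeat the global fit with all eight. Present the warm-range ΔCp as your estimate, state how far the full set shifts it, and tabulate the 5°C and 10°C values separately.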